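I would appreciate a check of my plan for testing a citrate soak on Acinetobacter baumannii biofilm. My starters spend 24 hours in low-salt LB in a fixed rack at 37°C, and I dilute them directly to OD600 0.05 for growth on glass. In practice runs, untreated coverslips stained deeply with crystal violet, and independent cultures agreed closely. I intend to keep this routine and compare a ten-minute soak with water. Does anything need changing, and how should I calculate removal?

Your routine can stay as it is. The usual concern with this organism is a starter grown with shaking, which gives much less biofilm on glass at 24 hours even after dilution to the same OD. That leaves little room to measure removal. Your tubes grow in a fixed rack and go directly into the assay, so the concern does not apply, and your controls are already strong and consistent.

1. Start at least three independent cultures from fresh colonies in low-salt LB, made with 1% tryptone, 0.5% yeast extract and 0.5% NaCl. Give them their normal 24 hours in the rack at 37°C, in your usual tubes and volume.
2. Mix each at harvest, measure OD600, and dilute promptly in fresh medium. To make 30 mL at OD600 0.05, the milliliters of starter required are 1.5 divided by the measured OD.
3. Dispense 3 mL per well into 12-well plates and hold an 18 mm coverslip vertically in each. Prepare uninoculated wells as blanks, and incubate everything for 24 hours at 37°C.
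4. Assign coverslips from every culture to both citrate and water. Soak for ten minutes, matching the volume, temperature and handling. Put blanks through both liquids too.
5. Let the glass dry, stain it for 20 minutes in 0.04% crystal violet, and wash. Release the dye with 33% acetic acid and measure absorbance at 600 nm.
6. Subtract the matching blanks. For each culture, divide the citrate reading by the water reading, subtract that ratio from one, and multiply by 100. Report the mean and spread across cultures.

Describe the outcome as the percentage of stained biomass removed relative to water, since the dye does not measure survival. In your methods, give the starter vessel, volume and age, and state that there was no agitation, so that others can reproduce your baseline.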